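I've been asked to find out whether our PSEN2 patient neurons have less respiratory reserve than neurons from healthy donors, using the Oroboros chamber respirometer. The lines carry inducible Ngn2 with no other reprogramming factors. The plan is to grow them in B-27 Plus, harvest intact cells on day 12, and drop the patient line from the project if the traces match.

Matching traces could make me throw away a useful line. Presenilin-mutant Ngn2 neurons can show full reserve on day 12 in B-27 Plus and still show a deficit when raised in a reduced-antioxidant recipe. Age matters too. In that recipe, the gap is there at day 12 with miR-9/9* and miR-124, but with Ngn2 alone, as here, I should allow until day 20. Not every lab gets the same result, and harvested cells might respond differently, so I need my own side-by-side test.

First, I'll induce patient and donor cells together with 2 µg/mL doxycycline for five days, plating enough for two harvests.

On day 5, I'll remove doxycycline and keep half of each line in B-27 Plus. The other half gets Neurobasal Plus with 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, BDNF and GDNF at 20 ng/mL each, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Both halves get fresh medium every three days.

On days 12 and 20, I'll inspect the cultures, harvest gently, count, and load equal numbers of viable cells. The donor counts matter especially, as a medium that harms healthy neurons is no use to me.

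In each chamber, I'll record basal oxygen consumption, titrate uncoupler to the maximum, then add rotenone and antimycin A for the non-mitochondrial residual. Reserve is (maximum − residual)/(basal − residual). I'll compare patient with donor within each medium and age, then repeat with a fresh differentiation.

If the recipe opens or widens a gap both times and the donor neurons stay healthy, it becomes our main medium. If not, we stay with B-27 Plus. I'm booking the respirometer for both ages and keeping the patient line in the project until those runs are finished.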